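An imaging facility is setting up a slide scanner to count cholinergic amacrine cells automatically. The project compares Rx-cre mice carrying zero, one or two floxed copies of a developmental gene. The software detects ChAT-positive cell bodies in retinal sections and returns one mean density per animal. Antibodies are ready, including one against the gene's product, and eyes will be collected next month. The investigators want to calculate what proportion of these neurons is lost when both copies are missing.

Start with what the scanner counts. Let D be control density, f the fraction of relevant progenitors that lose both copies, and L the fractional loss of these neurons among their descendants. If the gene acts cell-autonomously, unrecombined progenitors contribute D(1 − f) and recombined ones contribute Df(1 − L). Adding these gives:

Mutant density ≈ D(1 − fL)

Observed fractional loss ≈ fL

Thus an absolutely required gene appears to account for only half the cells wherever half the progenitors recombine. Scanning more of that tissue only estimates the diluted value more precisely. To measure L, sample where f approaches one.

With Rx-cre, f can depend on position, being complete nasally and patchy elsewhere. Conventional dorsoventral sections through the optic nerve head then miss the tissue you need. The procedure follows from this.

1. Mark orientation before enucleation and log the side, because identifying nasal retina takes both.
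2. Map the target protein in oriented wholemounts, adding a Cre reporter if available. The nasal bias has only qualitative support from a single colony, so let your map decide. Outline regions by deletion, since choosing them by missing neurons would be circular.
3. If the map agrees, section nasotemporally and scan sections at or near the optic nerve head.
4. Have the software export nasal and temporal densities separately, matching eccentricity across genotypes.
5. Calculate L ≈ 1 − (mutant nasal density / control nasal density), and confirm the loss with a second marker.
6. For totals, wholemount the fellow eye. Count a central and a peripheral field of about 0.045 mm² in each quadrant, and multiply mean density by retinal area. Keep the quadrant values, because this total includes mosaic tissue.
7. Provided these neurons normally express the protein in adulthood, co-stain those that remain. Protein-positive cells belong to the escaped term, D(1 − f). Protein-negative cells show that L is below one.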